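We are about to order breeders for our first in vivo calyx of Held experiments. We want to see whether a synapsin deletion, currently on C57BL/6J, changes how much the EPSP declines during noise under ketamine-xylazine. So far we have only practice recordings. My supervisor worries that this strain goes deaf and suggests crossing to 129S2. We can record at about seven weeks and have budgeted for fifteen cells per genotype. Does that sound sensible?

I would skip the cross. At seven weeks, C57BL/6J mice can still hear high frequencies normally, which you can verify with auditory brainstem responses. The greater risk is background firing. It runs about twice as high in the hybrids and probably wears the synapse down in advance, so noise adds hardly any depression and your phenotype could disappear.

Breed C57BL/6J littermates and log every cell's spontaneous rate. Your best comparison will be among cells under 20 Hz. If you need fifteen of those per genotype, budget for 30–45 recordings each.

Play 400 ms broadband bursts at 80 dB SPL. Take each EPSP's maximum rising slope, average over the closing 50 ms, and divide by the pre-sound mean. Graph this against spontaneous rate, then test genotypes separately on each side of 20 Hz. Make sure their spontaneous and driven rates are alike, or a firing difference could pass for a synaptic one.

Evidence on these strains is sparse, so check early that your quiet controls lose around 40% of their strength.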